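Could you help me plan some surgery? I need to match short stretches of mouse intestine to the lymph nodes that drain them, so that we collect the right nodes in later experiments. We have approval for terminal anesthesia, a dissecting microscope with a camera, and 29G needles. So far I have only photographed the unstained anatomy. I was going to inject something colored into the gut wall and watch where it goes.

Order black Chinese calligraphy ink, preferably AMI, because the tracer matters more than anything else in this plan. It remains near the injection site yet marks the draining node within seconds. Evans blue and Chicago blue at 2% spread along the gut, vessels and nodes, exaggerating a segment's drainage. India ink and graphite stay put without visibly draining, so another black liquid is no substitute.

Try your bottle undiluted in the ileum first. You want a compact deposit, with a lymphatic and node darkening inside a minute. This check matters because the recommendation rests on visual observations of one brand of each ink.

For each segment, expose the nodes and start the camera. Slide the needle in horizontally, bevel up, and deliver 10 µl. A small pocket under the serosa shows that you have avoided the lumen. Trace the vessel to its node and take a photograph at one minute. If good pockets yield no drainage, replace the ink before altering your technique.

To confirm the map, inject fluorescent antigen at matching sites in other mice and examine each node separately for labeled dendritic cells by flow cytometry 24 hours later.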